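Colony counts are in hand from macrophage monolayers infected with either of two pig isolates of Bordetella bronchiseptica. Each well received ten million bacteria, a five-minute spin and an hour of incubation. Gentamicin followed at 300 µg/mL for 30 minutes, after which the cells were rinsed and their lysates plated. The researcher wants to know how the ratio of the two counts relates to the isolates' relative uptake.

Let N bacteria be added and a small fraction f enter cells. A fraction q of those stays sheltered from the drug. Outside, a fraction s survives, of which r remains after rinsing. The count is therefore approximately C = N(fq + sr).

A ratio of counts equals the ratio of uptake when sr is negligible and q is near one. But fq can be as small as 0.0001. Suppose the isolates have values of 0.0002 and 0.0001, and sr is 0.001. Their ratio becomes 0.0012/0.0011, or about 1.1, although the truth is two.

The first requirement is thus to drive s below detection, which in 30 minutes can take 1 mg/mL gentamicin. Survival at lower doses is poorly characterized, so measure it. Expose N bacteria of each isolate, without cells, to 0.25, 0.5, 1 and 2 mg/mL for that time, wash, and plate the entire sample. Take the lowest reproducibly sterilizing dose, and require Ns to be far below C.

The second requirement is to preserve q. Leave out the spin, which accelerates necrosis and drug entry, and confirm that lactate dehydrogenase release matches uninfected wells. Then compare C/N between isolates.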